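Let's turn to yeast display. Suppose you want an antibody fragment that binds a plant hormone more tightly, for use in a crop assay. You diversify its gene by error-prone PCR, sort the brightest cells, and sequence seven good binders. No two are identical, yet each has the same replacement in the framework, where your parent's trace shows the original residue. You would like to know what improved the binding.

Before you credit that replacement, ask how many cells had it going into the sorter. Your parent's trace can't tell you. A small, unseen fraction of the template can become most of the library during PCR or cloning. Those copies pick up different extra mutations, so relatives look like separate discoveries, and a useless change can turn up in every binder.

So plate the unsorted library, selecting only for the plasmid, and sequence about four colonies at random. If the replacement is there too, it's probably background, and you should first test the changes that distinguish your binders.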